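To find antibiotic producers, screeners cover candidate bacteria with luminous ones and look for darkness. I read that when the luminous cells are set in agar, a rim can survive, probably because greasy antibiotics spread poorly through it. The instrument totals the light and misses the producer.

Something similar troubles drug tests on infected catheter pieces under rodent skin. Intact tubes become plugged with tissue, which probably shields the bacteria, and a working drug looks useless. Both methods give one number that seems to blend reached and unreached places.

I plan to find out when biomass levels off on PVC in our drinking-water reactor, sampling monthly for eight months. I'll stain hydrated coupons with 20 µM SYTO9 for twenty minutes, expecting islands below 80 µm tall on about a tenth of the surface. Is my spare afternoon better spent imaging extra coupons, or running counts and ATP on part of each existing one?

My dye corresponds to the antibiotics, island centres to the rim and the tube's interior, and biovolume to the blended number. Islands even this low and scattered can stain as rinds, probably because dye enters poorly. I might announce a plateau while cells were still rising four- to tenfold. More coupons would only make the wrong curve more precise.

I can't swap the matrix for broth or slit each island, so I'll choose counts and ATP. I'll cut each coupon in two, sonicate one part for three minutes in filtered, dechlorinated water, then scrape, rinse and pool for the assays. On the other, I'll inspect the largest islands in XZ and YZ every month. If they're hollow, I'll accept a plateau only when counts and intracellular ATP level off too.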